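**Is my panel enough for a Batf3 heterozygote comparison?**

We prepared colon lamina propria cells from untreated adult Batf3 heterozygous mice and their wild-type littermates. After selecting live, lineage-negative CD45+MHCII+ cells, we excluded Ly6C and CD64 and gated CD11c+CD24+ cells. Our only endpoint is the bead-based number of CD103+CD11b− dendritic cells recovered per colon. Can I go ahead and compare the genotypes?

**Best answer**

Most people would simply count the cells in that gate, and here that is correct. CD64 exclusion falls short in the colonic CD103−CD11b+ gate, where roughly 30% of cells are CD14+. Separating that mixture of CD26+ DCs and CD26− macrophages takes both CD14 and CD26. Your endpoint is CD103+CD11b−, so those cells already fall outside it. Indeed, CD103+ DCs serve as the CD14−CD26+ reference. Convert your events to cell numbers with the beads, scale to the whole digest, and compare genotypes using one value per mouse.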